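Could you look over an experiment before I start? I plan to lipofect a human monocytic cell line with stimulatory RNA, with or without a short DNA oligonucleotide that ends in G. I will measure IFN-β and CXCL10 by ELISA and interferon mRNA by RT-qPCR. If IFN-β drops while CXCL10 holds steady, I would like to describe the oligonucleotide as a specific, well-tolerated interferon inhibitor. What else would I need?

Low IFN-β with normal CXCL10 can come from cells that have stopped making most proteins and are losing viability. In THP-1 cells given triphosphorylated double-stranded RNA and the G-ended oligonucleotide imDNA, interferon mRNA persists but is caught in a global translational shutdown, while CXCL10 mRNA stays on polysomes. Nobody knows how it escapes. Your combination could do the same, so steady CXCL10 cannot support "well tolerated".

Add an MTT viability assay at 20 hours from the outset. If interferon protein falls but its mRNA does not, measure translation too. At 6 hours, pulse with 1 µg/ml puromycin for 10 minutes, then immunoblot for puromycin and normalize to total protein staining. Compare untreated cells, RNA plus your oligonucleotide, and RNA plus a T-ended control, with cycloheximide to show what shutdown looks like.

If interferon protein and mRNA fall in proportion and viability is normal, look first at signalling, transcription or mRNA stability. If viability or translation falls while CXCL10 holds, drop CXCL10 as your health control and do not call the inhibition specific.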